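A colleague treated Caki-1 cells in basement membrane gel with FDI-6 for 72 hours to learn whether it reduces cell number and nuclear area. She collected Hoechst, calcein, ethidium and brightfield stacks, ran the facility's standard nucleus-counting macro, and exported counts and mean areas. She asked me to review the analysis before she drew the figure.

The macro equates one stained nucleus with one cell, and this drug can break that equivalence. At a high dose, around half the cells may show no Hoechst signal while few take up ethidium. The macro would report them as lost, count fragments elsewhere as extra cells, and average area over whatever still stains.

I recommended rebuilding the table with one row per calcein body, found without nuclear seeds or a roundness filter. She should add ethidium-positive cells, flag bodies visible only in brightfield, and list inseparable colonies separately. DNA pieces can then be segmented and assigned to the bodies enclosing them, making each nucleus intact, fragmented or undetectable. Cells in the last class keep their rows, with area left blank.

Her figure should show total cells and the fragmented and undetectable fractions next to nuclear area. The size of this effect is poorly established across lines, so she should compare with blinded body counts in every condition. Any claim that DNA has disappeared needs another DNA dye or lamin staining after fixation.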